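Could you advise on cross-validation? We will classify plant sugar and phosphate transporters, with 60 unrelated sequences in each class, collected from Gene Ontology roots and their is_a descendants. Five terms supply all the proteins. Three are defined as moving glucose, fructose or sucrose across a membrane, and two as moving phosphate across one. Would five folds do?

Class imbalance is the usual concern, but you have 60 of each.

Your labels do descend through a hierarchy, where one misfiled category can mislabel all its members in every fold. An is_a link does this in GO's 2025-03-16 release, placing glutamate-gated ion channels (GO:0004970) under amino acid transporters (GO:0015171). Correctly annotated channels become false transporters unless that branch is pruned before collection.

That failure requires a contributing term whose definition falls outside the class. All five of yours describe the right substrate crossing a membrane, so they pass the comparison that matters, and there is nothing to prune.

Keep the classes as planned and use five stratified folds, each holding out 12 proteins per class. Fit scaling and feature selection on the training folds, and report mean balanced accuracy with its spread.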